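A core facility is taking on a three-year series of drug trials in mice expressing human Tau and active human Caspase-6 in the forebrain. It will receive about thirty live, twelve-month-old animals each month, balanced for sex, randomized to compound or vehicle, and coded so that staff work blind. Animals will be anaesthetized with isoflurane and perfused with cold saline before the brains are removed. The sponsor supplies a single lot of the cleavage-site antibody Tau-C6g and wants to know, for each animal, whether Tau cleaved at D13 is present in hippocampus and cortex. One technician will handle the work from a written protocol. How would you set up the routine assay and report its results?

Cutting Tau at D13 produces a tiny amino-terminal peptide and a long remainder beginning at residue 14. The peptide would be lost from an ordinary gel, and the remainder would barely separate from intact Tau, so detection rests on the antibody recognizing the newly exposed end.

I then have to ask what else in a brain might bind an antibody against so short a sequence, and whether my format would let me notice. Paraffin sections would suit one technician and show both regions at once, but an unrelated protein would stain just as cleaved Tau does. Blinding and a single lot would only make that error consistent. A denaturing blot at least shows whether the signal is Tau-sized.

Reasoning can't tell me how this particular antibody behaves, and here I rely on what has been found experimentally. Tau-C6g labels paraffin sections of wild-type mouse brain, although mouse Tau lacks the epitope, so such staining does not establish cleavage. On blots it distinguishes cleaved from intact recombinant Tau, but can miss cleaved brain Tau. The evidence is thin, and neither failure has an established cause.

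I would therefore snap-freeze each region and run about 20 µg of lysate on denaturing blots for Tau-C6g and total Tau. Each blot would include Caspase-6-digested recombinant Tau as the standard, with undigested Tau and wild-type brain as negatives. A Tau-sized band absent from both negatives is reported as positive. A blank lane is reported as inconclusive, and the sponsor should know from the start that it cannot show that a compound prevented cleavage.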